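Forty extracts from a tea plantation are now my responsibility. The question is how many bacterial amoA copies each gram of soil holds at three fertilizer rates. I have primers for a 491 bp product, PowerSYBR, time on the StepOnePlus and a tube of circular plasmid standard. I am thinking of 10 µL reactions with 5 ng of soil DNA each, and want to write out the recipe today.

The main thing my recipe needs is DNA for the standard wells. Diluted plasmid supplies hardly any, and in this assay such wells amplify less efficiently than soil extracts. If I just ran the curve and accepted a decent slope, my tea soils would read too high.

So I'll include pUC19 as carrier, once I've made sure the primers don't match it. The dose is 0.05 ng/µL final, with a ceiling of 0.1 ng/µL because more gives spurious efficiencies above 100%. That largely evens out the efficiencies and cuts the overestimate. I'll judge agreement from LinRegPCR fits of individual wells, exported without baseline subtraction.

The soils can still come out about threefold high against a circular plasmid, which belongs in my report. Linearizing is my first thing to try for that, though its benefit here is untested.

For 160 reactions of 10 µL, I need 80 ng of carrier. I'll put 8 µL of 10 ng/µL pUC19 into the bulk mix, replacing water, before dividing it among standards, extracts and blanks.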